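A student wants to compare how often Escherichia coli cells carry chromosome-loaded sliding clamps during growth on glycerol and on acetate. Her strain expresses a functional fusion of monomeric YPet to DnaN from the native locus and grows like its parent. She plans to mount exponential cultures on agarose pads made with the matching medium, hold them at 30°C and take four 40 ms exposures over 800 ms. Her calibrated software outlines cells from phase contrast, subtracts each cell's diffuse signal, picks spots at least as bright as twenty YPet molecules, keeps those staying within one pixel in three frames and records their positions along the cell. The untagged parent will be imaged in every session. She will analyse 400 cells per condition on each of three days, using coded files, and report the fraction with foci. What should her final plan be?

The measurement depends on distinguishing loaded clamps from free ones, and the timing suits that purpose. Free DnaN diffuses far enough in 40 ms to blur into the background, whereas clamps on DNA accumulate near replication forks and remain for much longer than 800 ms. Chromosomal sites move little over that interval, so requiring a spot to stay within one pixel in three frames should keep real foci and reject chance fluctuations.

The brightness threshold could in principle hide loaded clamps. Twenty YPet molecules correspond to ten dimeric clamps, but active forks usually gather a few tens, so ordinary replication foci should pass. Isolated clamps and the very beginning or end of a replication round may be missed. That is probably a small risk for this comparison, and it is consistent with reporting the fraction of cells with foci. Four short exposures should cause little bleaching, and any merging of sister forks would alter the number of spots without changing whether a cell scores positive.

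Aggregates could also appear as stationary spots, but a monomeric tag, native expression and normal growth make them unlikely, and the recorded positions would expose a suspicious polar population. Differences in background between glycerol and acetate are addressed by subtracting each cell's diffuse signal and imaging the untagged parent. Matching pads held at 30°C limit disturbance to replication during mounting. Both carbon sources also support slow enough growth that some cells should be between replication rounds, so the fractions are unlikely both to sit at 100%.

She should go ahead as planned, analysing 400 cells per condition from coded files on each of three days. That gives a sampling error of at most about 2.5 percentage points for each daily fraction, with the three days serving as the replicates for comparing glycerol with acetate.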